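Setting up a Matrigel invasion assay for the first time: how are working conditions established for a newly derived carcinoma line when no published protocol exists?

Conditions are established with a small pilot that first confirms the cells can cross an uncoated membrane, then varies cell number, matrix and time. Start with 24-well, 8 µm inserts and cells starved overnight in 0.5% serum, if they tolerate it. Seed 25,000, 50,000 and 100,000 cells in 200 µL of serum-free medium over 700 µL of medium with 10% serum, and count at 24 hours.

Take the best density, and twice that, into the invasion pilot. Thaw growth factor reduced Matrigel on ice overnight and dilute it in cold serum-free medium with chilled tips. Try 0.2, 0.5 and 1 mg/mL, adding 100 µL per insert and incubating for two hours at 37°C. Gently remove any free liquid before seeding, and run duplicates for 24 and 48 hours. Then swab the upper surface, fix in methanol for 10 minutes, stain with 0.1% crystal violet for 20 minutes, and count five predetermined fields.

Include uncoated inserts, wells without attractant, and an invasive line such as HT1080. A poorly invasive line such as MCF-7 provides a useful baseline. Choose conditions giving roughly 50 to 200 evenly spread cells per field, well above background but clearly below the uncoated count. Favor the shortest time that works, ideally under one doubling time, so that growth contributes little. If you will compare groups that differ in cell-cell adhesion, pilot each at about 20,000 and 200,000 cells and look for clumps before swabbing, since crowded, sticky cells can hold each other on top and look less motile.

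If cells migrate but do not invade, thin the coating or extend to 72 hours. If they do not even migrate, coat the underside with 10 µg/mL fibronectin and try fibroblast-conditioned medium, EGF or HGF as the attractant. Lines that grow as tight islands may invade collectively and perform poorly in inserts, in which case spheroids embedded in collagen I are a better test.

Confirm the chosen conditions in three independent runs within a narrow passage range, since new lines drift. Reserve one Matrigel lot and record protein concentration rather than dilution, because stocks vary. Precoated inserts are worth the cost if your replicates remain patchy.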